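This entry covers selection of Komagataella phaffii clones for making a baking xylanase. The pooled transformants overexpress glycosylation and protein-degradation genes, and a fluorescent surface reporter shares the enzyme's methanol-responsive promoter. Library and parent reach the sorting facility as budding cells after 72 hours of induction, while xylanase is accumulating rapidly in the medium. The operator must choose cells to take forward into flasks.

1. Read the harvest details. Libraries of this type can resemble their parent when sampled before secretion becomes heavy, probably because the altered processes are not yet limiting. That is why filamentous fungi may need days of induction followed by protoplasting. These yeast are already secreting strongly and fit the nozzle, so sort them intact as delivered.
2. Wash, dilute and strain both samples, because clumps can masquerade as bright cells.
3. Run the parent first and gate on live singlets. This defines the normal range of fluorescence under the same conditions.
4. Collect the brightest library cells beyond that range into separate wells of ordinary growth medium. Their walls are intact, so they need no osmotic support.
5. Save some randomly chosen transformants too, so that you can tell whether sorting enriched for good producers.
6. Measure supernatant xylanase per unit of biomass against a marker-matched parent. Surface brightness is only a proxy for released enzyme.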